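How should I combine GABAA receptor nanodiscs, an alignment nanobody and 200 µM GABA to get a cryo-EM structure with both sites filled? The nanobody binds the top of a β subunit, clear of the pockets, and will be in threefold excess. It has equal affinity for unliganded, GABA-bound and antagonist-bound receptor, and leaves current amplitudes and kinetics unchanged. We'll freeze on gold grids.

With a protein gripping a subunit that carries a binding-site lid, it's fair to ask whether the lid could close before the ligand gets there. That requires a binder that prefers the closed conformation. A potentiator has such a preference, and when added first it can apparently shut the contacted subunit's pocket remotely, leaving it empty despite saturating GABA.

Yours binds equally well whatever state the receptor is in, so it has no energetic reason to pull the lid shut. Its lack of effect on currents agrees with that.

Use the ordinary preparation, in whichever order is convenient. For example, incubate the nanodiscs with your threefold excess of nanobody, bring GABA to 200 µM, give it your normal incubation and freeze. One sample will do.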